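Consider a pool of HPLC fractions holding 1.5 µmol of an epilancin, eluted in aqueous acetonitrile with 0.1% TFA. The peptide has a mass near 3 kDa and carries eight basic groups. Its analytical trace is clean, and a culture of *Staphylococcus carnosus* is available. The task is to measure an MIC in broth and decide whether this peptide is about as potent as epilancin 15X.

The preparation follows from charge balance. In the acidic eluent, all eight basic groups are protonated, and the available anion is trifluoroacetate. Free TFA evaporates in a lyophilizer, but the anions balancing those charges stay. Drying again from water supplies no replacement, so they still stay.

At 1 µM peptide, a well thus contains about 8 µM trifluoroacetate. That is too little to affect bacteria directly, which makes it tempting to ignore. Yet epilancin 15X gives markedly higher MICs in this salt form. Eight counterions add about 900 Da, or 30%, but correcting for that mass does not substitute for removing them.

Removal requires a proton to make volatile TFA and another anion to take its place. HCl provides both. It should be dilute, because much stronger acid can damage dehydroamino acids. Since 2 mM HCl contains 2 µmol per mL:

Volume for one equivalent (mL) = µmol of peptide × basic groups ÷ 2.

Here that is 1.5 × 8 ÷ 2 = 6 mL, so 12 mL provides two equivalents. One pass can be incomplete, which makes repetition essential. The work takes four to five days:

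1. Dilute the pool with water until it freezes readily, lyophilize it, and keep a little aside.
2. Dissolve the rest in 12 mL of 2 mM HCl, freeze it in liquid nitrogen, and lyophilize overnight to dryness.
3. Perform step 2 at least two more times.
4. Only now dissolve it in sterile water. Measure the concentration, since salt mass and recovery have changed.
5. Confirm the intact mass. Demonstrating trifluoroacetate removal separately requires fluorine NMR or ion chromatography.
6. Test twofold dilutions spanning 20 to 0.01 µM in brain-heart infusion broth at 10⁵ CFU/mL for 18 hours at 37 °C. Exchanged 15X should inhibit near 0.16 µM.

This reasoning explains the exchange, but the mechanism and exact size of the potency effect remain unsettled. To gauge its size for this peptide, assay the reserved salt in parallel replicates at the same molar concentrations, and look for a consistent gap beyond one dilution.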